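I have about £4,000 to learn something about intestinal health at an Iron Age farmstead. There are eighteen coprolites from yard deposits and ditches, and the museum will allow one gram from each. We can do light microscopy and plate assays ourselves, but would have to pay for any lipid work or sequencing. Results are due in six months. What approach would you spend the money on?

I'd do a parasite survey of all eighteen in house and spend most of the money on establishing who produced them, using host DNA backed by faecal lipids. Yard and ditch coprolites could easily be from dogs or pigs, and eggs alone won't reliably separate pig from human infections. Dog faeces may look human by lipids, perhaps because dogs eat human waste.

From each gram, allow 0.2 g for microscopy, 0.3 g for ELISA and 0.25 g of cleanly sampled interior for DNA, keeping the rest for lipids. Disaggregate the microscopy portion in 0.5% trisodium phosphate, using dilute hydrochloric acid if mineralised, then count and measure eggs in the 20 to 160 µm fraction. Prepare the ELISA portion without acid and test the material passing 20 µm for Giardia, Cryptosporidium and Entamoeba histolytica. Repeat positives, and treat negatives as inconclusive because antigens decay.

Budget roughly £1,200 for kits, £300 for consumables, £1,800 for shallow shotgun sequencing (2 to 4 million reads each) and £700 for lipids. Get quotes and book now, specifying DNA damage checks, and bile acids as well as sterols, since they separate pigs from humans. That probably won't cover eighteen, so prioritise those with parasites. Exclude any dominated by dog DNA from human counts, and treat those with only human-like lipids as unconfirmed. Ask the museum for surrounding soil too, as a control for background eggs, DNA and false ELISA positives.

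Deeper sequencing is better if you need a particular bacterial pathogen, but it could swallow this budget and find nothing. Even if few samples prove human, you'll still learn which parasites were circulating on the farm.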